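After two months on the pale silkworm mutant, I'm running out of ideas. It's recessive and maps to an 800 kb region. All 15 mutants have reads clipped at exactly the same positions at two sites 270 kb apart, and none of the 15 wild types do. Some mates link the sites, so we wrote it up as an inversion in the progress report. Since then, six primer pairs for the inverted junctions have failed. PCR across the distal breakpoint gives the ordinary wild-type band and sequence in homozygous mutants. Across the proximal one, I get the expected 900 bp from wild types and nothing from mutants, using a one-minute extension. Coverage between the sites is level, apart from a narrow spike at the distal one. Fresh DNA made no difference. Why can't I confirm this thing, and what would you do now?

I think your mutants have an insertion at the proximal site, and the distal site is intact. The reference lacks the insert, so its reads land on a similar stretch at the distal site and are clipped where the similarity ends. That explains the identical clips in mutants only, the coverage spike and the linking mates. The enlarged proximal allele would be too long for a one-minute extension, whereas a true inversion should disrupt both sites.

A transposon is likeliest in silkworm, and the distal site may share only a short repeat with it. A duplicated piece of unique sequence is another candidate.

1. Look at the reads today. An insertion predicts distal clips at the spike's edges, with their clipped tails matching the proximal flanks or the rest of the insert, and normal reads spanning those edges too. At the proximal site, no mutant reads should run straight through, and you may see a short target site duplication.
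2. BLAST the spike and both sites' clipped sequences against the genome and a repeat library. Many hits suggest a transposon, and none suggests sequence missing from the reference. Either could be much longer than the spike.
3. Repeat the proximal PCR with a long-range polymerase, about 50 ng of intact DNA and a 10 to 15 minute extension. Run mutant, wild type and F1 on a 0.7% gel. A larger mutant product, sequenced through, confirms the insertion. The F1 may show only the favoured short band.
4. Pair each proximal flanking primer with one facing outward from the insert, designed from the clipped reads. This recovers both junctions even if the whole insert won't amplify, and gives you a three-primer genotyping assay.
5. If those fail, get 15 to 20x long reads from one mutant and assemble the region, which will also resolve anything more complex.
6. Splice the recovered allele into the reference and remap all 30 samples. Mutants should lose both clusters and the spike, and wild types should now show a deletion. Leftover clusters in mutants suggest an assembly error or another variant.

Then check cosegregation, and compare expression and splicing of genes near the proximal site in the affected tissue. Anything in the interval could cosegregate, so causation will need a knockout or rescue.

I'd order no more inversion primers, and amend the report now to say only that trait-associated clipped reads map to two sites. Your mapping still stands, and this is a good candidate.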